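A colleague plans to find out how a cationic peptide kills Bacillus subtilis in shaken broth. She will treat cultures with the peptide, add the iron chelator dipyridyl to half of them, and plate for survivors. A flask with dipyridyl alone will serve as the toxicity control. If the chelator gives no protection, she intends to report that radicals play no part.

Reading failed protection this way assumes that dipyridyl suppressed radicals. In aerobic E. coli treated with membrane-active SM10, it increases radical probe signal, DNA breaks and killing, although alone it leaves counts intact. Findings vary among labs and compounds, so she should check her peptide using the hydroxyl radical probe HPF. Failed protection is inconclusive unless dipyridyl brings that signal to baseline. Before judging whether reactive oxygen is required, she should add HPF and compare chelator-free killing with and without oxygen, in medium that supports anaerobic Bacillus growth.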